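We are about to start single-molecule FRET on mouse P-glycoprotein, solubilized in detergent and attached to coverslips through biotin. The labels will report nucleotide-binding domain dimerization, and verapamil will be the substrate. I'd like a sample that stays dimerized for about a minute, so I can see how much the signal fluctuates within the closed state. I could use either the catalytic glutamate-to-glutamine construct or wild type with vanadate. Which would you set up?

Set up both beside untrapped wild type, and choose by closed occupancy and closed dwell time. Otherwise you risk counting real openings as fluctuations within the closed state.

Neither treatment guarantees a lock. The mutation keeps TmrAB closed for many minutes, whereas surface-bound bovine MRP1 in detergent at room temperature averages about 30 seconds as either mutant or wild type. With vanadate, your protein in detergent appears mostly open by cryo-EM, although the resolution is low and EPR spectroscopy disagrees. Your own traces must decide.

1. Maintain ATP, magnesium and verapamil in all three chambers throughout imaging. The amounts that work for MRP1, 5 mM ATP and 2 mM MgCl2, are a starting point. Add 1 mM orthovanadate to one wild-type chamber. That protein must be active, since trapping follows hydrolysis.

2. Estimate the untrapped closed dwell, then record every sample for several times that long. This matters most, because a protein that recloses rapidly looks locked in a brief movie. With photostabilized dyes and the laser turned down, 300 ms frames give about 100 seconds, around 25 times what 25 ms frames allow. Some quick transitions will go unseen.

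3. Distinguish drops in FRET that reverse from permanent dye loss. Determine the bleaching rate separately and use it to correct the dwell times.

4. Count and report molecules that never close, then exclude them from the kinetic analysis.

5. Tabulate the fraction of time closed and the corrected lifetime for each sample.

Discard a candidate that spends most of its time open. If one is mainly closed but opens as soon as untrapped wild type does, take only the position of the closed peak from it. Do your fluctuation analysis on a candidate only if its closures are clearly longer than the untrapped ones and span the minute you need.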